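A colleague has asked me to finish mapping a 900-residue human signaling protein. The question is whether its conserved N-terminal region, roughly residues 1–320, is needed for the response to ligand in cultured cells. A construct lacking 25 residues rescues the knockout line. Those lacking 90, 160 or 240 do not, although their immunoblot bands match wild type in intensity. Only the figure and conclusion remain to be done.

I notice that nobody has tried the rest of the protein alone. Every dead construct retains a piece of the region, which might misfold and interfere regardless of band intensity. Cutting further could bring signaling back.

I will delete through residues 320, 330 and 340 and measure the response relative to wild type, with knockout cells defining background. Even modest, repeatable rescue would mean the region is not strictly needed in these cells. Failure throughout, with a remainder that accumulates and folds, would support a requirement. For now, my conclusion has to read "unresolved."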